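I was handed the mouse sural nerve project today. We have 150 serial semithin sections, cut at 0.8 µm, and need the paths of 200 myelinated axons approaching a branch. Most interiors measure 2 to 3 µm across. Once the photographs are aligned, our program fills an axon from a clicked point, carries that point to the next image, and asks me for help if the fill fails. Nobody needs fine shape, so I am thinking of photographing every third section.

On reflection, I should photograph and trace all 150. These interiors are so narrow that slight wandering or misalignment puts the carried seed outside them. Below about 4 µm, widening the gap raises failures per step faster than it cuts steps. Every third section would probably mean nearly half again as many corrections overall. Calculating drift from an assumed tilt would falsely reassure me, because axons are not straight tubes. That penalty rests on limited evidence, so before dropping any sections I would trace the same axons over one short stretch at both spacings and compare total stops.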